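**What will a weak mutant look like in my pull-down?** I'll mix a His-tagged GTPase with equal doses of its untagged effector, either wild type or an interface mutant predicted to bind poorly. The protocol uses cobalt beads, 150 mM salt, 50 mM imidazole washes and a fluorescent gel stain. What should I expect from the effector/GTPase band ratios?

**Best answer:** You're measuring against something that the interaction itself could alter, and when signal and standard rise together, their quotient understates the change. Cell biologists meet this when an added transfer RNA boosts both their test gene and the GFP meant to normalise it.

If wild-type effector boosts your GTPase band, the mutant will look healthier than it is, and you might overlook an important contact.

Some His-tagged baits really are recovered better from stringent imidazole washes when prey is bound, for reasons still unsettled. Run GTPase alone to see whether yours is one. Unless its recovery is the same with and without effector across repeats, skip the ratio. Keep GTPase input fixed, subtract effector recovered without bait, and report mutant as a percentage of wild type, with recovered GTPase shown separately.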